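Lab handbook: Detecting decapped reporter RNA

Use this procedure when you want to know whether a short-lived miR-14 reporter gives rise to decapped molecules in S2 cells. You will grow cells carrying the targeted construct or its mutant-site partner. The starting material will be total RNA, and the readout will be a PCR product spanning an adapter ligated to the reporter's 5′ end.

A brief transcription shutoff helps when ribosome-bound fragments of such a reporter must be seen on gradient Northerns, where emetine alone leaves them faint. This assay uses ligation and PCR on total RNA, which detects decapped ends at steady state, so follow the ordinary procedure.

1. Extract RNA directly from untreated cells, working quickly to limit breakage.
2. Treat with DNase so that reporter DNA cannot contribute stray products.
3. Ligate the RNA adapter with T4 RNA ligase. Decapping leaves a ligatable 5′ monophosphate, whereas capped ends are blocked.
4. Reverse-transcribe, then amplify with one adapter primer and one reporter primer to select joined molecules.
5. Include reactions lacking ligase or reverse transcriptase to expose spurious bands.
6. Amplify an internal reporter segment from both constructs to confirm that each sample contains usable RNA.
7. Sequence the junctions, because other cleavage and decay events also leave ligatable ends. Score those at the transcription start site as the expected decapping products, and list downstream ends separately.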